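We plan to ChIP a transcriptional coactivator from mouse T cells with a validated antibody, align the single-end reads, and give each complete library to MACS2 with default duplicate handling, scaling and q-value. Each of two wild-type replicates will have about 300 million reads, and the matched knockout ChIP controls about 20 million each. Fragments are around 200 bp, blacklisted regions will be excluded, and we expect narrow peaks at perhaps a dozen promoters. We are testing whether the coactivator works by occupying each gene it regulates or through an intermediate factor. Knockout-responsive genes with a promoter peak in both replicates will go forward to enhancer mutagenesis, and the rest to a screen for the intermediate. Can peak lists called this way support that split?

The split treats a missing peak as evidence of indirect regulation, so it depends on sensitivity as much as specificity. The validated antibody, knockout controls and blacklist give good protection against false peaks. If the coactivator occupies only a dozen promoters, the lists should show those and little else. Would they look different if it occupied many more at modest enrichment, as a protein recruited through other factors well might?

The 300 million reads appear reassuring, but MACS2 by default scales the larger library down to the smaller. With 200 bp fragments and an effective genome near two billion bases, wild-type background coverage is about 30. Scaling to 20 million reads reduces it to about 2, and significance is calculated on those reduced counts. With few true peaks, the default q-value demands a pileup of roughly 14, or sevenfold enrichment. At full depth, a little over twofold would suffice.

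Duplicate handling tightens this further. Keeping one read per position per strand limits pileup to about 400, which becomes roughly 27 after scaling, or somewhat more depending on how many reads survive filtering. A strong peak on ordinary background still passes. However, open promoters often have raised background, and the sparse control estimates it noisily. A local background of 6 requires a pileup in the mid-twenties, close to the ceiling, so even strongly bound promoters could be missed.

Requiring both replicates does not help, since they share these limits and either can veto a gene. A short, reproducible list could therefore arise whether the remaining genes are bound or not. Scaling the controls up would only magnify their sampling noise and invite false peaks.

As planned, the lists could nominate genes for mutagenesis but could not justify sending the rest to the screen. Before making the split, I would sequence the knockout controls to comparable depth, from sufficiently complex libraries, and call peaks with a depth-aware duplicate limit, using --keep-dup auto.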